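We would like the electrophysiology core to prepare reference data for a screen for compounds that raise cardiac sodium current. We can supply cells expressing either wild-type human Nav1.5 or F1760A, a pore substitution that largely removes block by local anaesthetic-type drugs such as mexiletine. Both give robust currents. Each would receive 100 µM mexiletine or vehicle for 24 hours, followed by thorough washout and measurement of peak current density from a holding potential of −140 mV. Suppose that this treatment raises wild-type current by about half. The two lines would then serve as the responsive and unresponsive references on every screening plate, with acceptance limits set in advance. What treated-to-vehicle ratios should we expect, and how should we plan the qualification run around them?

The tempting entries are 1.5 for wild type and 1.0 for F1760A. The first is given, but I need to see what would produce the second. Peak density reflects the number of surface channels, their availability, their opening and conductance, and cell capacitance. After washout, the increase most plausibly reflects channels accumulated over the day. The mutant stays at 1.0 only if that accumulation requires the same interaction that blocks the pore.

Do I know that? I know the substitution largely removes block. From general sodium channel pharmacology, it weakens high-affinity, state-dependent block much more than low-affinity resting interactions. At 100 µM, some binding could remain, and binding might stabilise a channel without stopping its current. Mexiletine is also a membrane-permeant weak base, so a day of exposure could alter trafficking or degradation in acidic compartments without using that site at all. Either route would raise mutant current too.

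The opposing case is that mexiletine acts as a chaperone through precisely this residue. That is credible, but nothing supplied tests it, and robust baseline current says nothing about it.

Could the recording itself mislead me? A shift in inactivation should matter little from −140 mV. Residual drug should be scarce after thorough washout, and would lower the wild-type ratio, so it cannot explain the increase. Neither deserves extra work.

My prediction is therefore about 1.5 for wild type and a rise in F1760A as well, perhaps to 1.3 to 1.5. I think a real mutant response is somewhat more likely than none, and I am much less sure of its size. A limit fixed around 1.0 could then reject perfectly good plates throughout the screen.

I would run qualification as a test of whether the mutant responds, with both lines and both treatments interleaved over several independent culture days, and fix the acceptance limits only afterwards. Vehicle-treated wild type should be the negative reference and mexiletine-treated wild type the positive. F1760A earns the unresponsive label only if its confidence interval sits tightly around one.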